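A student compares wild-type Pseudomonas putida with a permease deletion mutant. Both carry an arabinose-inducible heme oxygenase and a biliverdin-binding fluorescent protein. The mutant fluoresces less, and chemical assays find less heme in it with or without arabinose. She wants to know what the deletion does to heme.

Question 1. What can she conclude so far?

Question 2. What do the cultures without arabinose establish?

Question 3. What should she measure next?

Answer 1. She knows only that the mutant has less heme when both strains carry the sensor. The deletion by itself might even raise heme.

Answer 2. They show that the difference needs no inducer. They are not sensor-free, because promoter leakage can produce heme-consuming enzyme that affects the genotypes unequally.

Answer 3. She should grow both strains with empty vector, alongside the sensor cultures, and assay heme chemically per unit biomass. Mutant heme divided by wild-type heme in the empty-vector pair estimates the deletion's own effect.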